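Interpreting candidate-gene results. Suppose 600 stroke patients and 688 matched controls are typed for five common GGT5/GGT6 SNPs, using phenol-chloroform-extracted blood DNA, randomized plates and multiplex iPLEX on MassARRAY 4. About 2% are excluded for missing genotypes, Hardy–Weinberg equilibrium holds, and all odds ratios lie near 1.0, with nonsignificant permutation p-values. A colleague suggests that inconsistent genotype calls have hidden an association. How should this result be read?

Let's imagine that a real association exists and work out what the genotyping must have done to erase it. Hardy–Weinberg testing mainly catches gross problems such as heterozygote dropout, and call rates say little about confident but wrong calls, so some errors could pass both checks.

Those errors would have to be very common, though. With randomized plates and one extraction method, they should affect patients and controls alike, pulling the odds ratio slightly toward 1. If we miscalled 1% of alleles at a common SNP, a true odds ratio of 1.30 would become roughly 1.29. Shrinking it to 1.1 would mean scrambling well over half the genotypes. iPLEX typically miscalls well under 1%, and the low missingness and equilibrium give us no hint of a struggling assay. Errors that differed between groups would have to cancel the true effect almost exactly, with no apparent cause.

The more realistic limit is precision. At an allele frequency of 0.3, our sample gives a 95% interval of roughly 0.85 to 1.18 around an allelic odds ratio of 1.0. We have good power for an effect near 1.3, but could easily miss 1.1.

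We should therefore read this as a sound negative result: these five SNPs show no association with stroke in this population, and moderate or large effects are unlikely. Inconsistent calling is not a credible explanation. We report the confidence intervals, leaving open small effects and variants that these SNPs do not tag.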